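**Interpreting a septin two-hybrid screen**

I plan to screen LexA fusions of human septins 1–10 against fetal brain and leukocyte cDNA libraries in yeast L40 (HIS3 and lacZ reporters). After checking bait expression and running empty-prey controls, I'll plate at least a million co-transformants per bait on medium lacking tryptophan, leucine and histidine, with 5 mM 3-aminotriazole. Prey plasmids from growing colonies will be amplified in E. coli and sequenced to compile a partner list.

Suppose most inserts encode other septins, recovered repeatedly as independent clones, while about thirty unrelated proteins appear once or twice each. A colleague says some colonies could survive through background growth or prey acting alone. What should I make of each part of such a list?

Growth on these plates shows only that a cell obtained enough histidine. The 3-aminotriazole suppresses leaky HIS3 activity, and the empty-prey controls show whether 5 mM is sufficient for each bait. Neither tests what an individual library plasmid does. Some prey can activate a reporter without the septin, by binding LexA or promoter DNA, while others are nonspecifically sticky. Rare yeast mutants and cells fed by a dense background can also form colonies. Across ten million or more transformants, a rate of just three per million would supply thirty false hits, so this concern is easily large enough to explain all the unrelated proteins.

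Plasmid recovery adds another uncertainty. A yeast colony can carry more than one prey plasmid, and passage through E. coli may isolate a passenger. Sequencing then identifies that passenger without showing that it caused growth. As planned, nothing retests the recovered plasmid, and the available lacZ reporter goes unused.

These accidents cannot plausibly explain the septins. Septins make up a small fraction of either library, so chance survival would not repeatedly select independent clones of them, and their recovery fits their known assembly into heteromeric complexes. Yeast septins could conceivably bridge some pairs, which limits claims of direct contact but does not undo the enrichment.

The repeated septins should therefore be treated as strong two-hybrid interaction candidates, while the thirty rare hits should stay off the partner list for now. Many are likely to be false, although some may be real partners with scarce transcripts, and only retesting can identify which. Each in-frame prey should be retransformed into fresh L40 with its original bait, LexA alone and an unrelated bait such as LexA–lamin, then scored for both HIS3 and lacZ. Those showing reproducible, bait-specific activation merit confirmation by co-immunoprecipitation or a binding assay.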